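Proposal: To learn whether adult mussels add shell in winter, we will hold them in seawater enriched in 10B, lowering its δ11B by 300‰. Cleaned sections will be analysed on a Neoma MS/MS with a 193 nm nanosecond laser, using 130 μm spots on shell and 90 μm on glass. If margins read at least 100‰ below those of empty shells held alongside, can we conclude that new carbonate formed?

Review: Sample and standard are measured differently here, which can let instrumental bias escape correction. On this equipment, a carbonate beam broader than the glass beam inflates δ11B, opposite to the behaviour of older instruments. A pH reconstruction would therefore need matched diameters, regardless of ablated mass.

To mislead you, though, the shift would have to rival your signal and differ between the things compared. It may well occur, but it matters at the per mil scale, and your criterion is a hundred per mil. Living and empty shells also receive the same beam, so both would be nudged upward. Neither could acquire or lose so strong a label that way. The conclusion would stand, and I recommend running the analyses with the spots proposed.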